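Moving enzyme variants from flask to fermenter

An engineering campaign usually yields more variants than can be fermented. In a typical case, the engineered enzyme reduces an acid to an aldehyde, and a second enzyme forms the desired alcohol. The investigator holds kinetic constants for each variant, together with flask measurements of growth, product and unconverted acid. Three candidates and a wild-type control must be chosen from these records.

The candidates should span a wide range of activity and include a deliberately slow enzyme. Ranking by speed or acid consumption assumes that more aldehyde is always useful. Under fermenter conditions, however, excess aldehyde can injure cells and be reoxidized, itself causing acid to accumulate. A variant that is unremarkable at the lower flux of a flask may then outproduce much more efficient ones.

1. Eliminate only variants with poor growth or titers clearly below wild type, allowing for replicate variation. Disregard residual acid.
2. Calculate v = kcat × S/(Km + S) relative to wild type over a plausible range of substrate concentrations, S. Also compare kcat/Km.
3. Select the least active survivor, the best flask producer, and a third occupying the widest gap in activity.
4. Record biomass, acid, product and, where possible, aldehyde throughout each run. Better growth and conversion at lower activity point to overload.
5. Repeat the best run and confirm it in fed-batch.

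This practice rests on little evidence and does not establish that slower enzymes are generally superior. Where the intermediate is harmless, prefer speed.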